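Dear student,

Seeing healthy neurons in prion-infected mouse brain slices at twelve weeks, you might declare the infection harmless. But slices from normal mice degenerate months later than those overproducing prion protein, and a schedule adapted from the fast ones ends too soon. No amount of replication detects damage that has yet to occur. Your plan brought this to mind.

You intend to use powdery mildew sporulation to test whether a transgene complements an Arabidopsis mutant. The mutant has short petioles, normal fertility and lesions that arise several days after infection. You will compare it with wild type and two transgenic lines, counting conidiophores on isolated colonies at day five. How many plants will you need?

Before choosing a number, notice that you too have a late phenotype and a borrowed deadline, which can turn "not yet" into "never". Your lesions correspond to the neuron loss. They probably curb the fungus, so before they form, the mutant may match wild type, leaving the transgene nothing to correct.

Unlike the slices, your plants call for a change of dose as well. Evidence is limited, but this resistance can depend on inoculum density, with sparse spores delaying lesions. Inoculate at about 100 conidia/mm² and count conidiophores per mm² on day seven, keeping a sparse set for comparison. Then use at least ten plants per line, one leaf each and five random fields per leaf, and repeat the inoculation independently.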